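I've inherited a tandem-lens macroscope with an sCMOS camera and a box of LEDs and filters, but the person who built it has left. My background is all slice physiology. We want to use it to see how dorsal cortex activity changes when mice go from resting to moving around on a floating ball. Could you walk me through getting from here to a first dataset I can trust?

Get the rig working on a test slide, then on one mouse with a known sensory response, before studying locomotion. The big difference from slices is that running changes blood volume, and hemoglobin absorption can distort your signal by as much as the activity itself. Through the skull, running onset can produce a fast rise and slow decline even with calcium-insensitive GFP, so build in both a correction and GFP controls from the start.

Assuming you're using GCaMP, look for a 470 nm LED, a 405 nm LED, their excitation filters and combining dichroic, a main dichroic near 495 nm, and an emission filter around 525/50. Set both lenses to infinity and focus by moving the whole assembly. Image a ruler to confirm a field of roughly 12 mm, then record a fluorescent slide for ten minutes to check for drift and flicker.

Alternate the LEDs at 60 frames per second in total, binned to about 512 by 512, with the brightest cortex at two thirds of saturation. Light them only while all sensor rows are exposing, or the rolling shutter will mix the channels. Record exposure pulses, LED triggers and ball motion on one acquisition board, as your electrophysiology digitizer may already allow.

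Start with three or four mice with broad cortical GCaMP expression and a few with matched GFP expression, all with a clear-skull cap and a headpost. If someone can implant large glass windows, those may reduce the fast artifact, though the slow one remains. Allow a week for recovery and another for habituation, shield the eyes from the excitation light, and record 20 minute sessions with an infrared face camera, because resting mice still whisk and fidget.

For analysis, subtract the dark offset, register the frames, and calculate ΔF/F for each channel. Regress the smoothed violet signal out of the blue at each pixel, then align to running onsets preceded by at least five still seconds. Expect widespread increases of a few percent. Violet and blue light are absorbed differently, so some artifact may survive. Process the GFP mice identically, and if their traces are flat both early and late, your correction is adequate.

I'd trust the result once whisker stimulation gives an early response in contralateral barrel cortex, vessel patterns largely disappear after correction, and the running map repeats across days and clearly exceeds the GFP response at similar speeds. That last check is essential, because an artifact repeats too.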